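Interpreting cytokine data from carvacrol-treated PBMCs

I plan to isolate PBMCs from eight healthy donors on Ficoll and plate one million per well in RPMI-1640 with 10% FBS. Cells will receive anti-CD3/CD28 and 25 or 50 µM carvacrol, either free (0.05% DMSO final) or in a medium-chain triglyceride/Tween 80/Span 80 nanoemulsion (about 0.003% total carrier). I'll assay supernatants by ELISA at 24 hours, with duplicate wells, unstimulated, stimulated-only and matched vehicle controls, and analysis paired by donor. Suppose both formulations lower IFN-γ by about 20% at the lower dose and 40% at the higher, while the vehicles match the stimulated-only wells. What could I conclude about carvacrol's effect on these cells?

Less IFN-γ in a supernatant can mean either less secretion or fewer living cells, and the plan does not measure viability. For death alone to explain the result, roughly 20% and 40% of the responding cells would have to be lost early in the 24 hours. Carvacrol can disrupt membranes, but outright toxicity to mammalian cells generally requires concentrations in the hundreds of micromolar. These doses are only about 3.8 and 7.5 µg/mL, and binding to serum protein lowers the free concentration further. Killing on the necessary scale is therefore unlikely. A viability stain on the remaining cells would document this cheaply, but the doses give little reason to expect a different interpretation. Reduced proliferation is also a poor explanation, because T cells have barely begun dividing at 24 hours.

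The solvent or carrier could also suppress activation. However, 0.05% DMSO and 0.003% carrier are low exposures, and the matched vehicles show directly that neither lowers IFN-γ. The carrier might conceivably act only in combination with carvacrol, but the same dose response in two chemically unrelated vehicles points to their shared ingredient. That agreement is also physically sensible, since carvacrol is soluble at these concentrations and should largely leave the droplets after dilution.

Provided the paired differences are consistent across donors, the supported conclusion is that carvacrol dose-dependently reduces IFN-γ output from anti-CD3/CD28-stimulated healthy PBMCs, by about 20% at 25 µM and 40% at 50 µM. This most likely reflects dampened activation or cytokine production in living cells. The nanoemulsion shows no advantage over free carvacrol under these conditions. The experiment does not identify whether carvacrol acts directly on T cells or through accessory cells, and the finding applies to IFN-γ at 24 hours without establishing a general anti-inflammatory effect.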